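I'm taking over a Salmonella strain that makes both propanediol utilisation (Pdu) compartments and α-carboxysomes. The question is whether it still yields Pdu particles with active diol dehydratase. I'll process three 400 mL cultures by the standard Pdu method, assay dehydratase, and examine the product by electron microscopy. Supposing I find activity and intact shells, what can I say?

There are two populations here and only one way of collecting them, so whatever collects poorly could vanish from the account. Deer hides carry away the nodules of one parasitic worm while a related species stays mostly on the carcass, which spoils a census of both but leaves hides useful for finding the first.

Likewise, the Pdu method recovers dehydratase without detectable Rubisco activity. An inventory of both cargoes would require a divided culture, both purifications unaltered, and both assays on each product.

For that loss to mislead me, though, my claim would have to involve the lost population. My only target is dehydratase-bearing particles, and this method is known to recover them from co-expressing Salmonella.

I'll use it alone, clarifying at 12,000 × g and pelleting at 20,000 × g as usual. That result would let me report that the strain still yields Pdu particles with active enzyme.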